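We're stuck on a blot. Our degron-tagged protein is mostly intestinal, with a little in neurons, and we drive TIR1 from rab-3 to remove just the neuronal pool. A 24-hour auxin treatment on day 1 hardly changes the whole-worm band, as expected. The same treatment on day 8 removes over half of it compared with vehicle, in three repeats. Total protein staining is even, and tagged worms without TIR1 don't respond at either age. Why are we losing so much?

My best bet is that TIR1 is active in the intestine by day 8. Although neuronal in young adults, rab-3 transgenes can turn on in the gut from about day 5, most strongly at the posterior end, which fits your timing. Onset and strength may vary between constructs, so confirm it in yours. Your controls show that the loss needs both auxin and TIR1, and a small neuronal pool can't account for half the band. Multicopy arrays and the unc-54 3' UTR can also encourage gut expression. Because TIR1 acts catalytically, even a barely visible amount could be enough.

The next possibility is that the protein's distribution changes. If the intestinal pool falls with age, neurons could hold most of what remains, and your degradation would be perfectly specific. Run day 1 and day 8 vehicle samples on the same gel, since this predicts a much weaker band at day 8 unless the neuronal pool has grown. Less likely, but more interesting, is that neuronal depletion lowers the intestinal protein through signaling or reduced feeding.

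The quickest way to separate these is to cross your TIR1 driver to an unrelated, ubiquitously expressed degron::GFP reporter in a background without your tagged allele, and image on days 1, 5 and 8 with and without auxin. Loss of intestinal GFP means that TIR1 is working there. Use a nuclear reporter if you can, because old guts are very autofluorescent. While the cross is going, image your own protein if its tag is fluorescent, or stain dissected intestines. An unchanged gut signal points to redistribution. Loss of your protein from the gut with the reporter spared points to an indirect effect, so check pumping and its intestinal mRNA.

If it is leak, switch to single-copy TIR1 under another neuronal promoter, such as rgef-1, with a different 3' UTR, and validate it at the oldest age you'll use. Intestine-only TIR1 makes a useful comparison for any phenotype. Until then, I wouldn't call the day 8 effects neuron-specific.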